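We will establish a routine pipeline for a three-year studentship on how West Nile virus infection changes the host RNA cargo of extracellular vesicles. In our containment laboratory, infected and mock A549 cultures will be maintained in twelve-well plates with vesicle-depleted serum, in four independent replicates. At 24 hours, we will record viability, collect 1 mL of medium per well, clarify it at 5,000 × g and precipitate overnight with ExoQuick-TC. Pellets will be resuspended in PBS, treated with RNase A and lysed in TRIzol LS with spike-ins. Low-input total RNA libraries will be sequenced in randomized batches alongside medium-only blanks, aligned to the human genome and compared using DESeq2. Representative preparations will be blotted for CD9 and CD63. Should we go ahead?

Before fixing a method for three years, I want to know what ends up in the pellet. Residual serum RNA is one candidate, but depleted serum and medium-only blanks address it reasonably. Dying cells could contribute debris, although sampling at 24 hours, recording viability and clarifying the medium limit that concern. One milliliter will yield little RNA, but low-input libraries and blanks should show whether the signal is usable.

ExoQuick is harder to dismiss. It precipitates particles through polymer crowding, which is also an effective way to concentrate viruses. West Nile virions are enveloped particles of roughly 50 nm that will stay suspended at 5,000 × g and then come down with the vesicles. Their genomes are protected from RNase A, so the infected preparations will contain an abundant RNA source that the mock preparations lack.

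Total RNA libraries could therefore be dominated by viral sequence, which alignment only to the human genome would hide among unmapped reads. DESeq2 can adjust for moderate depth differences, but it cannot recover scarce host transcripts lost from one group. The polymer also collects ribonucleoprotein complexes released by infected cells, and RNase alone may spare their RNA. Even genuine human reads could thus change without any change in vesicle cargo. Spike-ins cannot identify the carrier, and CD9 and CD63 blots establish only that vesicles are present.

I would not adopt this pipeline as written, because I think mistaking co-precipitated material for altered cargo is a substantial risk, though its size is uncertain. I would replace precipitation with washed CD9/CD63 immunocapture, accepting that this samples a vesicle subset and may need more medium, since size separation alone resolves these particles poorly. I would then pilot it against control beads, aligning to both human and viral genomes, and commit only if viral carryover is low and host RNA complexity is adequate in both groups.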